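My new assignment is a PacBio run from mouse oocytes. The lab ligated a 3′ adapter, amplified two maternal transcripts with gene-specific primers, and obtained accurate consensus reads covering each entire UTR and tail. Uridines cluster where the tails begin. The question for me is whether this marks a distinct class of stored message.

Consensus accuracy tells me that the PCR products were read well. Whether they represent the oocyte's RNA is still open. Ligation-PCR data can greatly overstate junction uridine, and because the cause is unknown, I cannot assume that long reads cure it. Recalling the consensus would only revisit the same molecules. I will request random-primed, ribodepleted libraries from matching oocytes and count, for each transcript, the fraction of junction reads with uridine at each early position. I will consider a distinct class only if both abundance and placement hold up.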